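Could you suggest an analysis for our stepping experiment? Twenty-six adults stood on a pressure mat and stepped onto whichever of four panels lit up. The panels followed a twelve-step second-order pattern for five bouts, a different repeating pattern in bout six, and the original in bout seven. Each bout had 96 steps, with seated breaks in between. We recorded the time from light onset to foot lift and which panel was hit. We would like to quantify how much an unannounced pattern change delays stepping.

Make the twelve-step repetition your unit of analysis. People can begin adjusting to a replacement pattern within two or three repetitions, and need about as long to settle back. Comparing all of bout six with bouts five and seven would probably understate the delay twice over, because six includes adapted steps and seven includes readjustment.

1. Set the windows before viewing results. Use steps 3–26 as the opening window, since a second-order pattern needs two steps of context. Use steps 73–96 as the closing window.

2. Keep correct steps and find each person's median lift time per repetition. Draw the group curve through bouts five, six and seven.

3. Calculate your main outcome, initial cost, as the opening median of bout six minus the closing median of bout five. Check the training bouts first. If people start fresher or stiffer after sitting, subtract the opening median of bout five instead.

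4. Calculate adaptation as (opening − closing in bout six) − (opening − closing in bout five). The second term allows for ordinary drift, such as tiring legs.

5. Treat recovery as another outcome, for example by applying that formula to bout seven in place of six. If you need bout seven to correct for drift across the session, drop its first 36 steps.

6. Report the whole-bout cost as well. With a comparable baseline, the amount by which it falls below the initial cost estimates what pooling hid. If bout six is flat, prefer the whole-bout figure for its precision.

7. Before comparing individuals, check that scores from two halves of the trials agree across people. Short windows are noisy.

The timing comes from limited eye-tracking work and has not been validated for stepping, so let your curve show how well it applies. Also, speeding up during bout six could mean that people dropped their old expectations without learning the new pattern.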